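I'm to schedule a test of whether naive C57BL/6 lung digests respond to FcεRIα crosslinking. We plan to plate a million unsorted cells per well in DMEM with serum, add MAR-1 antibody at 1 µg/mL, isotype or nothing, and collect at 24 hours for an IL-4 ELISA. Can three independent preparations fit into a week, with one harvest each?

Basophils are scarce, but a million lung cells per well is enough without enrichment.

What gives me pause is the full day between trigger and sample. A response that comes and goes inside that gap would be scored as absent, and I'd need to book earlier harvests. In these digests that can happen to leukemia inhibitory factor, which is raised at 3 hours but no longer at 24. However, I'm measuring only IL-4, and that stays elevated at both times.

The stimulus is also suitable. The anti-CD200R3 antibody Ba13 can inexplicably fail here, whereas MAR-1 works without priming. Labs' results vary, so I'll confirm activation against the isotype wells already planned.

One harvest each will do. I'll digest and stimulate on Monday, Tuesday and Wednesday, freeze each set of supernatants the next day, and run the ELISA on Friday.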